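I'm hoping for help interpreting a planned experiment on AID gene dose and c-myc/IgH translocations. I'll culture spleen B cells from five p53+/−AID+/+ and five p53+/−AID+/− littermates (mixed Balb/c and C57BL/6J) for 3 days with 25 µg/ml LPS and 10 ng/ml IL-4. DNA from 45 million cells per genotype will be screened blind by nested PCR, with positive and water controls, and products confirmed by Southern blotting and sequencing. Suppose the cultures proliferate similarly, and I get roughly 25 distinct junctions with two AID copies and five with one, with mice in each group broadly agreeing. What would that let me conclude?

Those counts give about 5.6 versus 1.1 translocations per ten million cells. The ratio is fivefold, with a rough 95% interval of two- to seventeenfold, so the direction is much firmer than the size. Distinct junctions rule out repeated counting of one clone, and similar proliferation argues against a difference in cell divisions.

Could p53 heterozygosity or the mixed background be responsible? Both groups are p53+/−, so they share the weakened checkpoint that helps these events persist. It may set the absolute frequency, but it has plainly not masked a dose effect. Background alleles would have to track with AID genotype across the mice, whereas littermates share them at random outside the linked region, and agreement among five animals per group argues against a chance outlier.

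You could conclude that losing one AID copy substantially reduces c-myc/IgH translocations in activated p53+/− B cells, by roughly fivefold in your experiment. AID is therefore haploinsufficient for generating these translocations under your conditions.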